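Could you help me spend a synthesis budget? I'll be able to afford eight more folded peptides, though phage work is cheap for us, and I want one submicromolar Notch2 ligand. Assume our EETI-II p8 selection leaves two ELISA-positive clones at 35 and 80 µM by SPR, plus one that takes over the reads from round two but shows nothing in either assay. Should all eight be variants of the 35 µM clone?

Hold the order until you have matured the parents on phage. A dominant Notch2 clone can fail both assays yet have submicromolar descendants, which your allocation would miss. With only one example behind this, it shouldn't get the whole budget either.

Pan equal inputs of that clone and bare scaffold once, with and without Notch2, and titer without amplifying. If recovery needs Notch2 and beats the scaffold, mature it alongside the 35 µM clone. Otherwise, mature only the latter.

Scan all non-cysteine positions with single NNK substitutions and select to find residue preferences. Staying on p8, fully randomize the previously fixed loops in separate libraries, softly randomize the original loops in another, and pan. Move about ten winners to p3, keeping those above twice BSA background by ELISA. From each, pan one library randomizing a secondary loop that showed preferences and another softly varying the original loops.

If both lineages survive, buy four descendants from each. Expect mostly micromolar values, and pick your ligand by SPR.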